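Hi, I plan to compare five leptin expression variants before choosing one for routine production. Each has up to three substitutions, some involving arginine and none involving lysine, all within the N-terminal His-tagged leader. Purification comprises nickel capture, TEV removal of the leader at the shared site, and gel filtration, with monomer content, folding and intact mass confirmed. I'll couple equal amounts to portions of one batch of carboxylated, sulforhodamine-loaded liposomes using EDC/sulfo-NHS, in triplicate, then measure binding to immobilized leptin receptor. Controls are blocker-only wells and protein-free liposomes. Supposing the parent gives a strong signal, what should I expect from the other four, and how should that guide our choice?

Your variants can differ in binding only if some difference between them reaches the liposomes. EDC/sulfo-NHS couples through primary amines, meaning lysines and the N-terminus. You haven't changed any lysines, and arginine is essentially unreactive under these conditions. Arginine could still alter how strongly a protein is drawn to a negatively charged liposome, but all your substitutions lie in the leader, which TEV removes at a shared site. After cleavage, all five proteins have the same sequence, including the same N-terminus.

The best case for a difference is that one leader cleaves poorly, leaving a more cationic, tagged species that gel filtration barely resolves and that couples preferentially. An added arginine might also invite clipping by a host protease. However, your intact mass measurement should reveal substantial uncleaved or miscut protein. A leader could also affect aggregation or formation of leptin's disulfide during expression, leaving a defect that outlasts cleavage, but you are confirming monomer content and folding. Differences in expression level disappear when you couple equal amounts, and using one liposome batch removes variation in dye loading and carboxyl density.

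If the parent gives a strong signal above your controls, you should therefore expect similarly strong signals from the other four, within preparation and coupling variability. You are effectively testing five preparations of one protein. Even a small difference that holds across triplicate couplings would more plausibly reflect that particular preparation, or its measured concentration, than a better variant.

There is little risk that your choice of leader will affect receptor binding. Go ahead with the comparison as confirmation that each construct delivers active leptin, and choose the one that most reliably gives the highest yield of cleaved, monomeric protein for the least effort.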